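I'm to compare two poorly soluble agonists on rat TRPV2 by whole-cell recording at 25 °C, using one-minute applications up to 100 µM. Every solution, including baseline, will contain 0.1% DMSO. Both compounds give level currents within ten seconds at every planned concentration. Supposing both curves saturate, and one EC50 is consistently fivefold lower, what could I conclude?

Solvent is the obvious worry, but it stays constant and so can't create the concentration dependence.

More relevant is that I'm treating a timed reading as a final value. That fails whenever a response outlasts the wait, because unfinished responses read low. A weak cannabinoid can keep TRPV2 current creeping upward for minutes at room temperature even after sensitization, which is why it calls for one agonist-free ramp to about 60 °C and then recording at 42 °C.

My currents, though, settle with fifty seconds to spare, so a difference in speed can't masquerade as a difference in potency. I could conclude that one compound is about five times as potent under these conditions. I'll record at 25 °C, subtract the baselines and fit the plateaus.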